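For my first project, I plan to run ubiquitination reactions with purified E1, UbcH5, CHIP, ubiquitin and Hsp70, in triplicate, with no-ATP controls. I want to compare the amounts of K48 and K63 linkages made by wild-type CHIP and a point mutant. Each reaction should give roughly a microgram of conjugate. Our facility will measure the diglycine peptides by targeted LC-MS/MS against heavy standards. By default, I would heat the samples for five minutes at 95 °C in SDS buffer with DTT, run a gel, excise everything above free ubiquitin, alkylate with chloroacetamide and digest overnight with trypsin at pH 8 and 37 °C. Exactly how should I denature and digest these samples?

The preparation must preserve the isopeptide linkages and release their diglycine peptides equally from wild-type and mutant reactions. Hot SDS with DTT stops the enzymes and discharges ubiquitin thioesters from E1 and UbcH5, but leaves K48 and K63 linkages intact. Heating can aggregate proteins or cleave susceptible bonds, although five minutes should cause little loss with these soluble components. There is no urea to carbamylate lysines.

Alkylation deserves attention because iodoacetamide can add a lysine adduct with the same mass as diglycine. Chloroacetamide largely avoids this, and the no-ATP controls reveal background. Excising everything above free ubiquitin retains diubiquitin and longer chains, including unanchored chains and those on CHIP. That suits a comparison of total linkages made.

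Folded ubiquitin resists trypsin, but denaturation followed by overnight in-gel digestion is routine for these measurements. Incubation at pH 8 can promote deamidation, yet neither target peptide contains the particularly labile Asn-Gly sequence, nor methionine or cysteine to oxidize. Trypsin leaves the modified lysine uncut, as the assay requires. Heavy standards correct for ionization differences and losses after their addition, while digestion and extraction losses should be similar in samples processed together. A microgram of conjugate contains tens of picomoles of ubiquitin, ample for targeted detection.

None of these effects poses much risk to the comparison, so the default procedure should be used. Heat for five minutes at 95 °C in sample buffer containing 2% SDS and 50 mM DTT, and run the gel just far enough to separate free ubiquitin from diubiquitin. Excise, dice and destain the region, then reduce with 10 mM DTT for 30 minutes at 56 °C. Replace the liquid with 40 mM chloroacetamide for 30 minutes at room temperature. Wash, dehydrate with acetonitrile and rehydrate on ice with about 20 ng/µL trypsin in 50 mM ammonium bicarbonate. Digest overnight at 37 °C, add the facility's heavy standards, and extract twice with 50% acetonitrile containing 5% formic acid.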